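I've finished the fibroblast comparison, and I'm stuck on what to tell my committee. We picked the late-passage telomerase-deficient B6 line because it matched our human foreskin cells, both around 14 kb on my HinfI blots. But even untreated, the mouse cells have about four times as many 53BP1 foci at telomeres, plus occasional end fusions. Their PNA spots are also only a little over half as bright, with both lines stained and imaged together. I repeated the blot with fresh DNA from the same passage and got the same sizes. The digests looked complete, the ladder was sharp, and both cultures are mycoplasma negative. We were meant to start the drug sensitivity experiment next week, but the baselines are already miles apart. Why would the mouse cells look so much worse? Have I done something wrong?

I doubt you've done anything wrong. The lines probably match in fragment size but differ in actual telomere length. Mouse subtelomeres have few restriction sites, so B6 HinfI fragments include roughly 10 kb of subtelomeric DNA, against a few kilobases in humans. Your mouse repeats may therefore be only around 4 kb. PNA reports the repeats themselves, which explains the dimmer spots. Late-passage telomerase-deficient cells also accumulate critically short ends, which blots underrepresent and which drive foci and fusions.

To confirm, run metaphase Q-FISH on 20 to 30 spreads per line, mixed on one slide, comparing intensity distributions and signal-free ends. More signal-free ends and fusions lacking junction signal would support this. Bright junctions would suggest a capping defect, so check TRF2 in that case. Adding RsaI and other frequent cutters may shrink the mouse fragments more, though no shift wouldn't exclude the explanation.

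To estimate your own offset, load equal amounts of digested wild-type, early and late-passage B6 DNA on one pulsed-field gel. Plot mean fragment length against total denatured telomere signal, extrapolate to zero signal, and subtract that intercept. The result is rough for repeats this short, so use nanopore sequencing if you need firm lengths.

I'd delay the drug experiment briefly and choose an earlier passage or generation matched by Q-FISH and baseline foci. Ideally, include the mouse line with its missing telomerase component restored. If you must start, normalize each line to its own vehicle control, correct for growth rate, and avoid attributing differences to species.

You could tell your committee: "Mouse restriction fragments carry more subtelomeric DNA, so matching by fragment size appears to have concealed shorter telomeres in the mouse line. Our baseline controls caught this, and we're rematching by Q-FISH."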